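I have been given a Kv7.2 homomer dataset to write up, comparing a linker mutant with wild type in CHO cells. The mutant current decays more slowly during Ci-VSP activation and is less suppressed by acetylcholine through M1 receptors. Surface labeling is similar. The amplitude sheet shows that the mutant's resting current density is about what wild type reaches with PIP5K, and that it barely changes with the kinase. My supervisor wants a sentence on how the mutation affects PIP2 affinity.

I should report higher apparent PIP2 affinity, just as the decay suggests. Resistance to depletion misleads when a channel reacts slowly yet needs more lipid, and such a channel would have a small resting current that PIP5K raises substantially. This mutant already carries a full current and gains almost nothing from extra PIP2, so it is close to saturation at rest.

I will compare decay half-times and muscarinic inhibition as usual and show the densities beside them. My sentence will stop short of claiming tighter binding, since altered gating could also explain this.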